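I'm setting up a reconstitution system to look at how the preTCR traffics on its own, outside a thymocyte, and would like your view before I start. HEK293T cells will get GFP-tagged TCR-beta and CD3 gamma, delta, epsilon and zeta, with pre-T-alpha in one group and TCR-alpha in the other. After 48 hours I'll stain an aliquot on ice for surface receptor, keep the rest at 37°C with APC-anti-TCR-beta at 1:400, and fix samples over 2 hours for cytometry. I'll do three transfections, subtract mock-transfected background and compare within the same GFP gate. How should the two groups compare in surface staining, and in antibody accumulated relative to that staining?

I start with what each group can assemble. Both have TCR-beta and all the CD3 chains, so both can export a complex. The alpha-beta receptor should be fairly stable at the surface, whereas the preTCR tends to be exported less efficiently and removed rapidly. Staining on ice measures the standing pool, while incubation at 37°C also labels receptors that pass through briefly.

I do wonder whether the receptor is really on its own, since HEK293T cells carry MHC class I, a proposed preTCR ligand. To change the interpretation, that interaction would have to cause most of the internalization. It is very weak, however, and these cells have modest class I levels and lack the Lck and ZAP-70 machinery that normally couples engagement to downregulation. The preTCR also supports development without MHC. I think ligand-driven uptake is unlikely to dominate, and a beta-2-microglobulin knockout would be needed only to claim strict ligand independence.

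I also consider whether the bivalent antibody could drive uptake by crosslinking. It might add some, but both groups see the same soluble reagent without a secondary antibody, so it is unlikely to create a large preTCR-specific difference. The more practical limit is that preTCR surface staining may sit close to mock background, making the ratio's size uncertain. I would report the surface values and uptake curves alongside it.

Within the same GFP gate, I expect much lower surface staining with pre-T-alpha than with TCR-alpha, but much greater antibody accumulation relative to that staining. The alpha-beta group should start bright and rise modestly once binding equilibrates. The preTCR group should start dim and keep climbing over two hours, probably to several times its surface value, even if its absolute signal stays lower. That pattern would indicate continual delivery and rapid internalization without a thymocyte environment.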